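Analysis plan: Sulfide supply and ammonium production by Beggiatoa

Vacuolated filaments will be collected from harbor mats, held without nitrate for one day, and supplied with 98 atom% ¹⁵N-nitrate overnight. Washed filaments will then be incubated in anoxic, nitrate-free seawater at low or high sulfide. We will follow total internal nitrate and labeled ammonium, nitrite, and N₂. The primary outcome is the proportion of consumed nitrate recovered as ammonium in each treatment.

Starting enrichment. Every yield will rest on the measured labeling of that batch's store. Vacuoles may retain harbor nitrate despite starvation, so a direct ratio of labeled product to total nitrate loss would understate conversion. Unequal labeling among batches could also imitate a sulfide effect.

We will take three washed subsamples per batch at time zero, extract them by repeated freezing and thawing, and subtract nitrate in adhering water. Total nitrate and ¹⁵N-nitrate will be determined in each extract, giving f = ¹⁵N-nitrate / total nitrate.

Calculation. Each yield will equal the product's gain in excess ¹⁵N divided by (f × total internal nitrate lost). For gas, we will count excess ²⁹N₂ once and excess ³⁰N₂ twice. Confidence intervals will include uncertainty in f.

Checks. We will measure f again during incubation, because the formula requires it to be stable. Products should accumulate as the store falls, and their summed yields should not significantly exceed 100%.

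Interpretation. Treatments will be compared using corrected yields. Leakage and assimilation will be considered only for any deficit remaining afterward.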